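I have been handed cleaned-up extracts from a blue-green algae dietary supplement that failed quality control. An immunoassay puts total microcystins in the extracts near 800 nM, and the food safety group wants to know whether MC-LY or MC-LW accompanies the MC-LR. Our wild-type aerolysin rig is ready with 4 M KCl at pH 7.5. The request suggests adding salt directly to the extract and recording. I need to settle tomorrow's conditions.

Aerolysin traps microcystins readily and is slow to let go, so an excess changes the signals into two-level blocks that often stick. Neat extract could therefore be unreadable. About 50 nM would suit MC-LR, but possible MC-LY or MC-LW sets my ceiling at 25 nM. I will dilute fortyfold into recording buffer, giving roughly 20 nM, and use 160 mV so those congeners leave sooner. These settings are unproven for supplements, so I will inspect the raw current. Steps or sticking mean I dilute again, while infrequent clean events mean I record longer.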